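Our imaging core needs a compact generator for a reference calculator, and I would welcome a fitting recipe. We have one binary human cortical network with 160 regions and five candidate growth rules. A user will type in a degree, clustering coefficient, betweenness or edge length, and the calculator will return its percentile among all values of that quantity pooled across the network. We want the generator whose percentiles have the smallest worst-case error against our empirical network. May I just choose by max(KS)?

A Kolmogorov–Smirnov distance compares two collections of values without regard to which node or edge supplied each one. That becomes a problem when a low score is offered as evidence that a model reproduces anatomy or has found the wiring rule, because human cortical models can score well with misplaced hubs and most long edges within a hemisphere missing.

Your calculator returns percentiles among pooled values. Reassigning those values to different regions would leave every answer unchanged. In fact, the KS distance is the largest gap between two cumulative distributions, so max(KS) multiplied by 100 is exactly the worst-case percentile error you want to minimize. Go ahead with the usual fit.

1. Calculate degree, clustering and betweenness for all 160 empirical nodes, and the length of every empirical edge. Turn each of the four lists into a cumulative distribution.
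2. For each rule, choose a grid of parameter values. At each setting, grow binary networks on the same nodes until they have the empirical number of edges.
3. Calculate the same four distributions for each synthetic network, with the same definitions and length units.
4. For each quantity, find the largest absolute difference between the synthetic and empirical cumulative fractions. The greatest of those four differences is max(KS). A value of 0.07, for example, would mean that no answer is off by more than seven percentile points.
5. Keep the parameter setting with the lowest average score for each rule, and generate 100 networks at that setting.
6. Pool the values from those 100 networks into the four lookup tables the calculator would use, and compute max(KS) between these tables and the empirical distributions.

Install the rule whose tables give the lowest score, and quote that score, multiplied by 100, as the calculator's maximum error in percentile points against your reference network.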